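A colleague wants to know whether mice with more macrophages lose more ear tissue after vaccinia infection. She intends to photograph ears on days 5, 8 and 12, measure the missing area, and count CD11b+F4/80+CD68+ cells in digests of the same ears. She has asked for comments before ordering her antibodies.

Most of us would correlate that count with damage, perhaps confirming cell identity on a cytospin. Yet in this model, for at least one virus strain, day 5 Ly6G+ cells also stain for F4/80 and CD68, and enriched preparations appear largely mononuclear. They build up later than monocytes, so her correlation could credit macrophages with an association belonging to another population.

She should order Ly6C and Ly6G (1A8) antibodies and divide live CD11b+ cells with them before reading the macrophage markers. She should then relate tissue loss to Ly6C+Ly6G- and Ly6C+Ly6G+ counts separately on each day.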